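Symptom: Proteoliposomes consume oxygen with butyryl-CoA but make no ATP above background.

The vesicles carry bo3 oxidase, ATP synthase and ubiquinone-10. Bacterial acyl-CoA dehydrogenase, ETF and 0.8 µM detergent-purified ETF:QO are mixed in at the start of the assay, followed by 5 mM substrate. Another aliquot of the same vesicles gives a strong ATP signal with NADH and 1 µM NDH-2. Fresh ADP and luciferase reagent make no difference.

Likely cause: ETF:QO added to finished vesicles can impair ATP synthesis at roughly 0.5 µM and above, probably through proton leak. Oxygen uptake continues regardless, and tolerance of NDH-2 does not carry over to ETF:QO.

Check: Titrate ETF:QO into the NADH-driven reaction and look for falling ATP, since the limit may vary between preparations.

Remedy: Remake the batch, adding ATP synthase, bo3 oxidase and then ETF:QO to liposomes treated with 0.5% cholate. Desalt only after all three have incubated together. Repeat the butyryl-CoA assay and score only gramicidin-sensitive ATP.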